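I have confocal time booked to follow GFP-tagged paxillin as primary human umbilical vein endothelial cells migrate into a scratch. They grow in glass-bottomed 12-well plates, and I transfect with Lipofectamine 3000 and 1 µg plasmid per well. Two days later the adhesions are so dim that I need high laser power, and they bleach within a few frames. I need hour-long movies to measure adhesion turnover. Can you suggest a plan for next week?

The brightness of a transfected endothelial cell appears to depend on how it reacts to DNA as well as on how much it receives. Cytosolic plasmid can trigger cGAS–STING, then TBK1 and IKKε, and the ensuing interferon response is thought to suppress the transgene. This is probably why a large DNA dose has not helped you. Inhibiting the kinases with MRT67307 yields about four to five times as much protein in aortic endothelial cells, with no need to leave out serum or supplements.

On Monday, seed about 80,000 cells per well so that they are 80–90% confluent by Tuesday.

On Tuesday, reduce your DNA to 200 ng per well, or 2.5 µg per million cells. Dilute it with 0.4 µL P3000 in 100 µL Opti-MEM, mix with 1.5 µL Lipofectamine 3000 in a further 100 µL, and let it stand for 10 minutes. Add MRT67307 to a final 5 µM directly before the complexes. Rinse four hours later, or at the first sign of stress, because lingering complexes are toxic even with the drug. **Put 5 µM MRT67307 back in the fresh medium.** The treatment fails without this overnight period.

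On Wednesday, at about 24 hours, wash the inhibitor away. Keeping it longer gains you nothing.

On Thursday, at about 48 hours, scratch and image.

Because your cells are venous, include wells spanning zero to 5 µM at 200 and 400 ng, and adopt the lowest combination that gives usable movies of healthy cells. Match DNA and drug exposure in empty-vector controls, and verify the increase on a blot beside an inhibitor-free transfection. The evidence does not establish viability or the percentage transfected, so score both. Check also that paxillin sits in adhesions and responds normally to a familiar stimulus. Recovery of signaling is only inferred, so test it before extending this to inflammation, autophagy or metabolism.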